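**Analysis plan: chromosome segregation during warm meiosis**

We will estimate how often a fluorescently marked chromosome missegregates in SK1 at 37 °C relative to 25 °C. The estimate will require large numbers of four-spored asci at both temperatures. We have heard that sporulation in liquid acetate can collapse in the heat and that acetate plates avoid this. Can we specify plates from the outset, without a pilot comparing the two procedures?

No pilot is needed, because the advantage of plates is established for SK1 across this range. At 37 °C, we expect at least three quarters of cells to sporulate on plates, compared with less than a tenth in liquid. Format is the likely cause, but preparation may contribute, so we will adopt the procedure whole. Four-spored asci will be tallied separately, and our segregation estimates will apply only to them. To avoid confounding method with temperature, both groups will receive overnight YPD pregrowth followed by ten days on acetate plates.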